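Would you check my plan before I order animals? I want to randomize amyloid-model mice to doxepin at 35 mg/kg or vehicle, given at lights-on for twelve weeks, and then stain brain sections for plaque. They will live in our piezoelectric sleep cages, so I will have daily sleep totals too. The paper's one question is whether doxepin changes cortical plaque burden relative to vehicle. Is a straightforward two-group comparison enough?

Yes, it is. Piezo cages do overstate sleep under this doxepin regimen in amyloid-model mice, and by more than under lemborexant. That matters when someone matches two drugs on piezo totals and then argues that sleep duration cannot explain their different outcomes. Such an argument needs EEG/EMG confirmation.

Your question is whether one drug changes plaque relative to vehicle. Randomization sets the treatment and histology supplies the outcome, so the sleep totals never enter the estimate. Implants would add surgery, recovery and manual scoring without improving your answer.

I would proceed this way:

1. Choose group sizes for the smallest plaque difference you care about, and balance sex and age when randomizing.
2. Dose and handle both groups identically.
3. Measure plaque in comparable cortical sections while blinded to treatment, and calculate one value per mouse.
4. Report the difference between groups with its confidence interval.
5. If you show the cage data descriptively, label them "piezo-estimated sleep."

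Go ahead with the two-group design, and read the result as doxepin's effect on plaque burden.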